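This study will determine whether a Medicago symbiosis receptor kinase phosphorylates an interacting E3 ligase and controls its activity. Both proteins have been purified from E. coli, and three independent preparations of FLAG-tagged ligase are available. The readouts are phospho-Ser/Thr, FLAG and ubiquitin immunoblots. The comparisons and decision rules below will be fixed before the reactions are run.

The baseline will be dephosphorylated ligase. Host kinases may have modified and activated the protein during expression, so simply adding or omitting kinase could miss a real effect. Because the frequency of this is unknown, every preparation will be checked.

Each will supply untreated, mock-treated and lambda phosphatase-treated samples, with phosphatase titrated to a signal plateau and removed by repurification. Treated ligase will then receive ATP with active or kinase-dead receptor. We will calculate phospho-signal divided by FLAG signal and measure auto-ubiquitination at equal ligase input, checking for any contribution from ubiquitinated kinase.

The primary contrasts will be phosphatase versus mock, and active versus dead kinase. A decrease in both readouts followed by restoration will indicate that phosphorylation probably promotes activity. Loss without restoration will be inconclusive, since handling damage could explain it. Activity retained after confirmed dephosphorylation will be reported as independent in this assay. Resistant signal will prompt checks of antibody specificity and site accessibility. Stronger claims will await site mapping, mutagenesis and experiments in roots.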